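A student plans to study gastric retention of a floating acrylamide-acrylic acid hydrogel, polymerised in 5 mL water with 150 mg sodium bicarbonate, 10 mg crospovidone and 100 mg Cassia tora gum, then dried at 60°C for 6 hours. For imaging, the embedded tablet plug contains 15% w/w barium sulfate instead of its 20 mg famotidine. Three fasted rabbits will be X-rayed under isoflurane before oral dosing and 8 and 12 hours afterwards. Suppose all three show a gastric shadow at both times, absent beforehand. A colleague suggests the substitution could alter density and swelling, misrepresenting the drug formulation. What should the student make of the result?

The student can conclude that the hydrogel stayed in the stomach for at least 12 hours in all three rabbits, and can reasonably expect the famotidine version to do likewise.

Barium sulfate is dense, but there is too little here to matter. Assuming a plug of roughly 100 to 200 mg, it contributes 15 to 30 mg in place of 20 mg of drug. That changes the load by milligrams in a gel that swells to several grams, and a few hundredths of a millilitre of trapped gas would offset it. Barium sulfate is also insoluble and confined to the plug, so it should not alter swelling of the surrounding polymer.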